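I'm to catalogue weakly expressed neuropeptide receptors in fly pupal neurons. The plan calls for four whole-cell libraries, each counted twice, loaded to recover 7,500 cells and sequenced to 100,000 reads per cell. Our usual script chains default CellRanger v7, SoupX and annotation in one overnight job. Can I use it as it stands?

Depth is the obvious concern with scarce transcripts, but 100,000 reads per cell is generous.

What bothers me is that an unchecked list of accepted objects will determine how much gets subtracted from all of them. If some are really just background, the subtraction can be too large, and faint signals have the least to spare.

For me, that list is CellRanger's cell calls. They can run far beyond expected recovery, and the low-UMI surplus can inflate SoupX's estimate several times over, probably by presenting empty droplets as cells. I could end up listing a receptor as absent because I had subtracted it.

So I'll pause the script after calling and plot log UMIs for each library. Any with excess calls and a separate low hump gets rerun with `--force-cells=9000`, or more if no hump remains to show that I've reached past the good cells. I'll choose each threshold at that library's trough, remove what lies below unless it has distinctive markers, and recluster before SoupX sees it.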